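A parasitologist would naturally assume that probes which pass their controls will find their targets. Yet species-specific probes can leave malaria parasites unstained in tissue, possibly because folded RNA blocks access. In a mixed infection, the better-stained species then seems more dominant than it is.

Single-cell assays that aim several probes at one gene hold a similar surprise. One probe may supply almost all the counts, perhaps through better binding, so genes with fewer working probes look less active.

In both, unequal recognition passes for unequal abundance.

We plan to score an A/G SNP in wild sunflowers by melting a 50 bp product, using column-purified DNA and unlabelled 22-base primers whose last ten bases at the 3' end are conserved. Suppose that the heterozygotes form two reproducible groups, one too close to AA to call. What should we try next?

This call also requires two targets to be recognised equally, since any advantage to one makes the other look scarce.

- The primers correspond to the probes.
- A chromosome with an imperfect primer site corresponds to the unstained parasite or undercounted gene.
- The A allele would correspond to the exaggerated species.

Unlike a stain, PCR overwrites the evidence, because the product carries the primers' own sequence. Sequencing it would reveal nothing about their binding sites.

Conserved 3' ends are insufficient. Even a mismatch at the 5' end can move a heterozygote toward the fully matched allele's homozygote, probably by delaying amplification of the other allele. Withhold the doubtful calls, and sequence about 500 bp with outside primers from one plant in each heterozygote group and one homozygote. If a primer site varies, switch markers, or move that primer and validate again.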